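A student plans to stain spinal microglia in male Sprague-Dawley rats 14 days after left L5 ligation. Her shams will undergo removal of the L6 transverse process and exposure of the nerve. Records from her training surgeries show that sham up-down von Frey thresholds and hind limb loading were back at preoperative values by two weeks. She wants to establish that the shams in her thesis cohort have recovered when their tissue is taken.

**1. The usual check is threshold plus weight bearing. What is its flaw?**

Neither measures reactions to already painful forces. Day-14 shams can pass both while the operated-side paw remains hyperalgesic.

**2. What should she measure?**

She should grade responses well above threshold in both hind paws, preoperatively and on day 14, alongside age-matched naive rats. She applies ascending filaments from about 0.008 to 100 g, five times each, at least five seconds apart. Scores are 0 (nothing), 1 (contraction only), 2 (withdrawal), 3 (moving away) and 4 (licking or biting). For each session, she integrates max(mean score − 1.2, 0) over force, from where that paw's preoperative mean reached 1.2 to the strongest filament. Hyperalgesia is the increase in area, floored at zero, with signed changes also inspected.

**3. When can she claim recovery?**

The confidence interval for the sham-naive difference must exclude a meaningful excess, judged from naive retest variability. Otherwise, her shams are simply surgical controls. Evidence is limited and mixed across laboratories, so she must check her own cohort.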